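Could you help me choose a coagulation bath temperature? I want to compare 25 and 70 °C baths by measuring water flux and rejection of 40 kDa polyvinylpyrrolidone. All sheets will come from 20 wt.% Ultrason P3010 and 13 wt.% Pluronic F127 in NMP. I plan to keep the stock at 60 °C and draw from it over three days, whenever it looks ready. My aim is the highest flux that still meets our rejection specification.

Your comparison needs a consistent starting solution, and a stock held at 60 °C will remain two-phase. This formulation demixes with heat, so waiting for it to clear in the oven will fail.

Finish dissolving and degassing, cool the stock, and chill it sealed to about −16 °C. Try one night, extending that if necessary. Let it recover to 20–25 °C without opening or heating it, and confirm that it is clear. Because it may cloud again, replace the three-day schedule with one prompt session. Cast every film at room temperature and alternate between the baths, so that solution age is not confused with bath temperature.

At your additive level, the hotter bath tends to raise flux, by anything from nothing to nearly double, while costing about 5–10 percentage points of rejection. Measure both on replicate sheets from that same cleared stock. Choose 70 °C only if it gives a flux gain and still meets your rejection specification, and otherwise use 25 °C.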